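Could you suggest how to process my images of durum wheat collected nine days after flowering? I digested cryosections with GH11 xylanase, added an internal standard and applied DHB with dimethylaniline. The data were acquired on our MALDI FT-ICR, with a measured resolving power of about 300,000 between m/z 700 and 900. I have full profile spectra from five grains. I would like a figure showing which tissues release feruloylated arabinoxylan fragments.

You can make the figure from the data you already have. Grain this young causes trouble on a typical TOF instrument, because its abundant acetylated fragments have M+2 isotopes only about 0.01 Da from the feruloylated peaks. There you would add acetylxylan esterase to clear them away. Separating the pairs takes a resolving power near 70,000, however, and you have about four times that, so your digest needs no change.

Begin by recalibrating on the internal standard and known pentose oligomers. Then extract the sodium adducts at m/z 745.215 and 877.257, which carry one feruloyl group on four and five pentoses, respectively. Use your normal narrow window, such as ±0.002 Da, and keep only signal that stands clearly above the noise.

Next, divide each pixel by its internal standard signal and overlay the result on the optical image. Check that the pattern repeats across the five grains, and choose a representative section. In the caption, describe the colors as relative signal from xylanase-released feruloylated oligomers.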